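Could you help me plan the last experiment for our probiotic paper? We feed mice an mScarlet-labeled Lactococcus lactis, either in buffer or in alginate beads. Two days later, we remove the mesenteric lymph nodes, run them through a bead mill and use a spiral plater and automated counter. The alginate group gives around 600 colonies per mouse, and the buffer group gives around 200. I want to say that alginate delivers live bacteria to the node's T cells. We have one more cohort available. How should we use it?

Use it to find out where the bacteria are. Your mill grinds up the capsule and attached lymphatics along with the lymphoid tissue. Bacteria lodged in those outer structures can give hundreds to a thousand colonies, and trimming or rinsing is unlikely to remove them all. Both of your counts could therefore arise with almost no entry. That range rests on limited evidence, so measure the distribution for your own strain.

1. Divide each group between plating and imaging, and sample both on day two. Include mice fed unlabeled bacteria as a background control.

2. Leave the capsule and neighboring tissue on the imaging nodes. Fix in 4% paraformaldehyde, then move to 30% sucrose, each for 24 hours at 4°C. Freeze in embedding medium and cut 10 µm longitudinal sections at several depths.

3. Decide how much to image. With N bacteria and a fraction f examined, expect N × f sightings. For 200 bacteria, imaging 1% gives about two, with an exp(−2), or 14%, chance of none. Clustering makes misses likelier, so be ready to section whole nodes.

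4. Stain for B220 and CD3 and add DAPI, keeping all colors distinct from mScarlet.

5. Tile each entire section at about 40×, margins included. Assign every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report each mouse's counts and the fraction in the last two compartments. This step matters most.

6. Grow colonies without selection and check that they remain fluorescent.

Positive plates together with intact bacteria in T-cell zones would support your claim for day two, although fluorescence cannot prove that a particular cell is alive. If the bacteria are all peripheral, report drainage to the node without demonstrated entry.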